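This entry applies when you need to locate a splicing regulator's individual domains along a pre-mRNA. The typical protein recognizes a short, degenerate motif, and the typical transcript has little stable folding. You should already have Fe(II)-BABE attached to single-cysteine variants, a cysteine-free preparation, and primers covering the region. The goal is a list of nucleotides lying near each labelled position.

1. Briefly heat RNA to 95°C and snap cool to disrupt aggregates. Use 0.1 µM in 20 mM HEPES-KOH (pH 7.4), 2.5 mM MgCl₂ and 100 mM KCl.
2. **Add splicing-competent nuclear extract to 9%**, with 1 mM ATP and 20 mM creatine phosphate. Purified mixtures leave weak sites open to cutting, and extract proteins probably block enough of them to offset scavenging. Reticulocyte lysate fails because it contains catalase.
3. Test 0.9 and 1.2 µM conjugate in 33 µL, since competition can raise the dose required.
4. Bind at 30°C for 30–45 minutes and chill for 5–10. Generate radicals with fresh 5 mM ascorbic acid and 0.025% H₂O₂ for 10 minutes on ice.
5. Halt cleavage with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, then isolate RNA for primer extension.
6. Correct for background by dividing normalized intensities by an extract-matched, mock-conjugated cysteine-free lane. Ratios reaching 2 are strong. Repeat those of 1.2–2, which fluctuate.
7. Include an extract-free titration, because supporting evidence is limited. Verify splicing activity and loss of cuts with binding mutants.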